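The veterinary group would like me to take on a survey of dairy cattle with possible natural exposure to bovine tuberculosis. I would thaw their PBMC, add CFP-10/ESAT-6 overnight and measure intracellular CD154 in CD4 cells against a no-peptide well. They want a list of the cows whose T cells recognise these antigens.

The choice of marker worries me most. In the equivalent human assay, CD154 survives background subtraction in over half of South African adolescents whose interferon-gamma release assay (IGRA) has not yet turned positive. When it turns, IFN-γ, TNF and IL-2 increase significantly and CD154 doesn't. Even human results differ from lab to lab, so for cows this only tells me where to begin.

I'll get bovine-reactive antibodies to those three cytokines and count CD4 cells that make any of them. To go on the list, a cow will need at least threefold its no-peptide frequency, along with a false discovery rate of 1% or lower from MIMOSA, which models the paired cell counts.

I also need IGRA-negative and IGRA-positive animals from these herds. I'll read CD154 and cytokines in them, with subtraction alone and with my two thresholds. Should CD154 split the groups, it earns a place under that protocol and scoring. Until then, cows with only CD154 go on a separate sheet marked "specificity unconfirmed", and I'll build the list from cytokines.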